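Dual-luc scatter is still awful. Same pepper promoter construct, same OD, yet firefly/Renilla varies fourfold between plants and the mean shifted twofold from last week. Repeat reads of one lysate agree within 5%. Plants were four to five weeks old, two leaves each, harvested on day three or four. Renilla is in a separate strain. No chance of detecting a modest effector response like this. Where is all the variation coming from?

Most of it probably comes from the plants, and having Renilla in a separate strain leaves you poorly corrected for it. Your repeat reads largely clear the luminometer. Plant age and leaf position affect both transformation and promoter activity, and your pepper promoter needn't track the one driving Renilla. Mixing day three and day four harvests could explain much of the weekly shift, because the two enzymes accumulate differently.

The biggest gain is to compare treatments within a leaf. Infiltrate reporter plus effector on one side of the midrib and reporter plus a control such as GFP on the other, alternating sides and keeping the patches apart. Calculate the log of the effector/control ratio for each leaf, then average the two leaves to give one value per plant. Start with eight plants and repeat on three occasions. Fourfold differences between plants matter little if both halves move together.

Next, put Renilla on the same T-DNA as firefly, as in pGreenII 0800-LUC (which needs pSoup), so differences between cultures can't change their relative dose. Until then, split one reporter and Renilla master mix between treatments.

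Use one sowing at a fixed age, the same two expanded leaf positions, and a day three harvest at the same hour. Grow cultures to the same phase, since equal OD doesn't mean equal virulence, and induce for two to three hours in 150 µM acetosyringone. Keep total OD constant at around 0.5. Pool three or four discs per patch, avoiding veins and the syringe mark.

Before recloning, infiltrate an identical mix into both leaf halves on six plants. If the halves agree within about 20% while plants differ, pairing should solve most of it. If they disagree, look at infiltration, grinding and the separate strains, and check that a tenfold lysate dilution preserves the ratio. Keep an eye on raw Renilla too, as an effector that lowers it can masquerade as an activator.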